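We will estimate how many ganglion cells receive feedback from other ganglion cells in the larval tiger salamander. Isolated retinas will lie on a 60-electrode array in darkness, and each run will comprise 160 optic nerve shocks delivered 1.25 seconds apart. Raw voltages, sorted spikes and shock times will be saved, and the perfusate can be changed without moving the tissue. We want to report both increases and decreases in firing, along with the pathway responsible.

**Detection.** For units above 1 Hz, rates in bins bounded by 0, 10, 20, 40, 80, 160, 320 and 640 ms will be tested against the 320 ms before each shock, using a Bonferroni-corrected trial bootstrap. Antidromic latencies, near 5 ms, will be verified in raw voltages.

**Primary comparison.** The same units will be recorded again under gap-junction blockade with 100 µM meclofenamic acid, scoring early excitation and late suppression separately. Pooling them could greatly overstate feedback, because nerve shocks may themselves alter excitability. Neither a missing antidromic spike nor an ineffective bath shock excludes this.

**Decision rules.** Loss of suppression will confirm drug action. Excitation that persists will not be counted as coupling. If both phases persist, blockade will be considered unverified. Without drug data, excitation will be labeled dependent on nerve stimulation, with its mechanism unresolved.

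**Secondary comparison.** Suppression also abolished by separately applied 100 µM picrotoxin plus 1 µM strychnine will support feedback through coupled inhibitory amacrine cells.

**Limits.** We will describe altered intrinsic excitability only as plausible, since this design cannot exclude residual coupling, chemical excitation or efferents.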